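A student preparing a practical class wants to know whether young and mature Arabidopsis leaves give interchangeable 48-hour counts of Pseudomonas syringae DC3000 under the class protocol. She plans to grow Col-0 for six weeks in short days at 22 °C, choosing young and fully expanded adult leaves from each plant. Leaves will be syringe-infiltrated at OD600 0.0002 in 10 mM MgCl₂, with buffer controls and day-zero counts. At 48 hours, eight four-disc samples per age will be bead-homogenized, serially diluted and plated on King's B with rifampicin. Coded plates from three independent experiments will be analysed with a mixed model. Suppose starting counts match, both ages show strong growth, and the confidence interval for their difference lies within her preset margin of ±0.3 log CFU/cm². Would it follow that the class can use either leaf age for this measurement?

A bacterium pushed through a stoma lands in a flooded air space, waits while the liquid clears, and then multiplies as it suppresses the leaf's defences. I can imagine that going differently in young and mature leaves, which differ in anatomy, nutrients and immune signalling. That makes the comparison worth doing, but it would not overturn a measured agreement.

My first concern is delivery, because tightly packed young tissue might accept less inoculum per unit area. Matching day-zero counts answer that. Could the bacteria instead have been damaged while waiting in magnesium chloride, leaving both counts similarly low? Strong growth in both ages rules out that explanation.

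A more serious thought is that both populations might reach a ceiling, hiding earlier differences. The inoculum is roughly a hundred thousand cells per millilitre, low enough to allow several logs of growth, so complete saturation by 48 hours is not especially likely. Even if the curves did converge, the class would be measuring that same endpoint. Similarly, six-week-old plants may be developing age-related resistance, and infected leaves on one rosette may signal to each other. These could matter for a claim about intrinsic susceptibility, but she is testing the protocol the class will use.

At harvest, the cells experience bead beating, dilution and rifampicin plates. DC3000 is resistant to rifampicin, both ages receive the same processing, and any difference in recovery is part of the count she wants to compare. Finally, an interval lying wholly within her preset margin is positive evidence of equivalence. That margin allows about a twofold difference, which is reasonable for a practical dealing in orders of magnitude.

I would go ahead as planned. Given those results, I am confident that the class can use either leaf age for 48-hour DC3000 counts in Col-0 grown and inoculated this way. The risk of a meaningful discrepancy is low, although the conclusion would not automatically extend to other strains, doses or sampling times.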